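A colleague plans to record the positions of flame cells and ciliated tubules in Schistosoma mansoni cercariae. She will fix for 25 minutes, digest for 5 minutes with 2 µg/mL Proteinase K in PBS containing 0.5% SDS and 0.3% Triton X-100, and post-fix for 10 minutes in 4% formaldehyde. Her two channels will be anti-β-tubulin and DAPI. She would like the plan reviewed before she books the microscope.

This preparation would be a problem if she needed to see cercarial nerves. The digestion treatment impairs synapsin staining and often eliminates the neural tubulin signal, even as the excretory system remains labeled. Her targets, however, are flame cells and ciliated tubules, and nothing she will measure depends on a nerve being visible. For those structures, a brief Proteinase K treatment gives strong, specific anti-β-tubulin labeling. Her concentrations and times are appropriate, so she should book the microscope and run the protocol as written.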